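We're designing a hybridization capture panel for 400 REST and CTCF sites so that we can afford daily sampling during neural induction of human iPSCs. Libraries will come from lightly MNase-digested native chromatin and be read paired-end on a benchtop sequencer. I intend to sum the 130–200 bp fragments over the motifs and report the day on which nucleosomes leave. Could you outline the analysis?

A quick sum could put a date on nucleosome eviction that never happened. These sites can yield central fragments near 122–137 bp, which capture will recover too, and their peak can fade during differentiation. Whether they represent bound factor or fragile nucleosomes is unsettled, with different answers from different labs.

1. Tile probes across the flanks as well as the motifs, and retain short inserts during cleanup.

2. Plot fragment length against motif position for each day, pooling REST and CTCF sites separately. Trust these plots over my numbers, which derive from a single iPSC line and its neural progenitors.

3. If the center overlaps your window, follow the arrays at about 162–188 bp and confirm that they resolve cleanly. Keep a separate central time course, as the longer class could overlook fragile nucleosomes.

4. Before and after any fading, check H3 by ChIP following light and heavier digestion, and run both factor ChIPs on matching cultures.

Report the day the central signal declines, and attribute it to nucleosome or factor loss only with ChIP support.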